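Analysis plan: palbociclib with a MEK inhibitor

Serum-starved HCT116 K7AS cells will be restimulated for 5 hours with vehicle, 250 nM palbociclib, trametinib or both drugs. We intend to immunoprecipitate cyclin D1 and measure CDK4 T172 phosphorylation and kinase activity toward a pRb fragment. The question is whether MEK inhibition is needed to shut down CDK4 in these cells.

A hasty analysis would declare palbociclib ineffective and credit any suppression to trametinib. Under these conditions, palbociclib leaves T172 phosphorylation and activity standing in cyclin D1 pull-downs while lowering both in p21 pull-downs. This repeats reliably, although the blots have not been quantified.

We will therefore split every lysate between cyclin D1 and p21 pull-downs, take both measurements in each and report them separately. Other treatments also lower the p21 signal, so a drop in the combination arm cannot automatically be assigned to palbociclib.

Cellular inhibition will be judged by pRb phospho-T826 in lysate. Its fall near 250 nM is only anecdotal, so we will confirm that serum raises it above a starved sample and palbociclib lowers it relative to vehicle.

Why would the pull-downs disagree? Probably the complexes that stay active are no longer bound to p21, while those retaining p21 lose activation as its S130 phosphorylation declines.

If palbociclib alone lowers phospho-T826, we will keep 250 nM despite persistent cyclin D1-associated activity. Otherwise, we will revisit dose and timing before interpreting the combination.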